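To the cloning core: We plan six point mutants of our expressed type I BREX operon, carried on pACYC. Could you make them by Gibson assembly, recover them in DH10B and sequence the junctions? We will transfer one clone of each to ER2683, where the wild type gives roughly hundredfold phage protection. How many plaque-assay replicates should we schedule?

Plan on at least three biological replicates, but note that all would descend from one colony grown in an intermediate host. Whenever a construct hampers growth, such a stage favours cells that have escaped it. Bacteria deprived of a mutation needed to use a nutrient can likewise regain growth, probably because compensating mutants multiply in the preculture.

Your risky stage is DH10B. Assemblies of this operon come back from it with inactivating mutations, probably because the active system harms that strain. Junction reads could miss them, and every replicate would then agree that a harmless substitution abolishes defence.

We propose transforming the assemblies directly into ER2683, which yields correct clones, on 25 µg/mL chloramphenicol. We will include a wild-type assembly and sequence several whole plasmids per construct. Varied damage in both wild type and mutants would make us question the host first. Book your replicates once the clones are verified, alongside wild-type, empty-vector and gene-deletion controls.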